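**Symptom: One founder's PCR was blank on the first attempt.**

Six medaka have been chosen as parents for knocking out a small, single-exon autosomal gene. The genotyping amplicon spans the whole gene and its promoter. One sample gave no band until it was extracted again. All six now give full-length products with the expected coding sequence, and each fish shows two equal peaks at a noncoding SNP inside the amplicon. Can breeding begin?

The usual practice is to accept founders whose sequence looks normal, which goes wrong when a deletion removes a primer site and only one chromosome is read. Here, however, every fish shows two alleles within a product covering the entire gene. Both chromosomes therefore amplified, and both copies are intact. The blank that disappeared after fresh extraction was a technical failure.

No separate copy-number assay is needed. Pair the six fish, inject their embryos as planned, and raise uninjected siblings as controls.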